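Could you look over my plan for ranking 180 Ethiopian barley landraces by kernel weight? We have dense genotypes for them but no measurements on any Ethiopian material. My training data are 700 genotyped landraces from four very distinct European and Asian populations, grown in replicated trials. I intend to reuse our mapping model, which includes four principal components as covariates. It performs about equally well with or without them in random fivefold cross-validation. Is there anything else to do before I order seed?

I would drop the components by default. Your tie comes from folds in which every population helped train the model, so it cannot establish equivalence for Ethiopia. In an unseen population, fixed components occasionally cost several tenths of predictive correlation, probably because unshrunk slopes extrapolate along axes that barely vary in training. A population factor is no remedy, as it usually brings a modest loss of its own.

Start with kernel weights corrected for trial design, leaving population differences in. Build one genomic relationship matrix, G, for all 880 landraces. Fit the intercept-only genomic BLUP, y = μ + u + e with Var(u) = Gσ², and sort the Ethiopian entries by predicted u.

Other groups have had mixed results, so verify this choice before ordering. Train on three populations, calculate the correlation between predictions and weights within the fourth, and rotate. Do this with no structure terms, with your components, and with a population factor. Look at each alternative's largest loss as well as its mean, because one collapse can hide among several ties. Keep the simple model unless another reliably beats it.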